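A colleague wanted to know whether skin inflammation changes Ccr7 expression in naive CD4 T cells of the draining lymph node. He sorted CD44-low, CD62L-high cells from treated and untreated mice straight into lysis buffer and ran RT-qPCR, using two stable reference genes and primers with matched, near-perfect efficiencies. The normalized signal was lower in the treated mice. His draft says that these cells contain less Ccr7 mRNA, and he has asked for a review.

The usual approach is to read a lower normalized signal as lower expression, and its weakness in CCR7 work arises when that signal comes from an antibody. In ligand-rich nodes, bound CCL19 can obstruct clone 4B12, making cells dim although their receptors remain on the surface. Such comparisons need paired aliquots stained with and without a brief, cold acid wash. Reports of the interference are mixed, so anyone planning that stain should check it by adding CCL19 to control cells on ice.

Here the signal comes from RNA, and CCR7 staining played no part in the sort. Chemokine sitting on a receptor cannot hide a transcript from PCR primers, so stripping has nothing to correct.

He should proceed with the standard analysis. For each mouse, he subtracts the mean reference Ct from the Ccr7 Ct, compares these ΔCt values between groups, and expresses the fold change as 2^(−ΔΔCt). His wording claims only a change in mRNA and is appropriate to the measurement.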